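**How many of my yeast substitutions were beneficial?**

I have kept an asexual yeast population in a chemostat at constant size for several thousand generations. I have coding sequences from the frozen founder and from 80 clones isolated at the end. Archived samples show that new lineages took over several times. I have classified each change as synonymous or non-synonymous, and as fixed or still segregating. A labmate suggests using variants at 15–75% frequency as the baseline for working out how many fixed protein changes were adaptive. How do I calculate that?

**Best answer**

Check that upper cutoff first. Without recombination, sweeps drag weakly deleterious mutations to fixation. High-frequency variants record this relaxed constraint, so discarding them tends to overestimate adaptation.

Split derived variants into low (below 15%), medium (15–75%) and high (above 75%, unfixed) classes. For each, calculate R = PA/(PS + 1) from the non-synonymous (A) and synonymous (S) polymorphism counts. Obtain WA and WS by averaging i × (number of variants in exactly i clones) over every i in the class, including zeros. Then compute:

- D1 = R(low) − R(medium)
- D2 = WA(medium) − WA(high)
- D3 = 2WA(high) − WA(medium) − WS(high) × R(all)

Given your sweeps, clearly positive D1 suggests hitchhiking, so keep everything unfixed from 15% upward. The advantage is less certain if D3 is also large.

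Near-zero D1 with negative D2 and positive D3 indicates competing beneficial clones, so keep 15–75%. Strongly negative D2 with D3 at or below zero indicates background selection, where both windows can underestimate heavily, whatever D1 shows.

Your answer is a = kA − kS × R(window), where k counts fixed changes. Report both windows with their counts.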